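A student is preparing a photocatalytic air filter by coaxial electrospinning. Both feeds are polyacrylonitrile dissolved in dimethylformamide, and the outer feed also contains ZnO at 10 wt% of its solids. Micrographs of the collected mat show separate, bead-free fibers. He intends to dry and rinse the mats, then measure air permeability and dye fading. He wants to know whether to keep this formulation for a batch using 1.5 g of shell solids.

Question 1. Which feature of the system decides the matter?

Answer: Polyacrylonitrile solidifies as its solvent evaporates, so these fibers have no liquid core waiting to cure. He can keep the ZnO in the outer feed.

Shell loading becomes a concern when ZnO sits in a sacrificial PVP layer around uncured silicone. There, the shell can preserve the look of good fibers until washing removes it and the cores merge into a nearly airtight film. Such mats should be cured and washed first, with particles attached afterward under UV light. His fibers have neither a crosslinking reaction to disturb nor a temporary support to lose, so he has no need for that extra stage.

Question 2. How should he prepare the batch?

Answer: He should follow his existing procedure. The ZnO mass is the total shell solids multiplied by the desired fraction, so 1.5 g × 0.10 gives 0.15 g of ZnO, leaving 1.35 g of polymer. Working in a fume hood, he disperses the powder in his usual proportion of solvent, adds the polymer, and stirs until it dissolves. He then spins at the established settings, dries off residual solvent, rinses away loose particles, and dries again. Several mats made identically without ZnO will serve as controls.

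Question 3. What should he measure before calling the filter a success?

Answer: The ordinary performance checks are enough. He should measure airflow through finished mats at a fixed pressure difference, such as 100 Pa, and compare it with controls of similar thickness. For activity, he should let dye adsorption settle in the dark, then follow fading under UV beside an equally illuminated particle-free mat. Finally, he should measure particle capture separately, since neither airflow nor dye loss establishes filtration efficiency. If all three meet his requirements, the formulation can stay as it is.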